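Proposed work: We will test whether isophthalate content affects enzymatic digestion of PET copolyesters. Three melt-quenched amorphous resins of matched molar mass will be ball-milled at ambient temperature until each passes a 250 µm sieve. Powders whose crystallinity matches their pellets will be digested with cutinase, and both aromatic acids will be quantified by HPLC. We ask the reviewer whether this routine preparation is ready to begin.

Review: Differences in chain length would be most readers' concern, but the molar masses are matched.

My concern is that each sample is worked until it reaches a target, so each may receive a different treatment, and a single property is then used to declare them all unharmed. Any damage that escapes that measurement can vary between samples and pass for an effect of composition.

With ordinary amorphous PET, grinding can turn mobile amorphous material into a rigid form that resists enzymes, while leaving crystallinity almost unchanged. Frictional heat is probably responsible. These copolyesters may respond similarly, though that needs testing. If so, whichever resin is most affected would look too resistant, and the authors could report a trend with isophthalate that actually arose in the mill.

Before starting, they should arrange to pre-freeze the pellets in liquid nitrogen, keep them cold during milling, and retain unground portions. Each powder and its parent resin should be dried at room temperature and scanned in triplicate by calorimetry, using the first heating. The essential addition is the height of the heat-capacity step at the glass transition, since its temperature alone doesn't tell them how much material is mobile. With reference values appropriate to each composition, they should calculate the mobile fraction from that height and the rigid fraction by difference. A powder should enter the digestion series only when both fractions, as well as crystallinity, agree with its own pellets.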